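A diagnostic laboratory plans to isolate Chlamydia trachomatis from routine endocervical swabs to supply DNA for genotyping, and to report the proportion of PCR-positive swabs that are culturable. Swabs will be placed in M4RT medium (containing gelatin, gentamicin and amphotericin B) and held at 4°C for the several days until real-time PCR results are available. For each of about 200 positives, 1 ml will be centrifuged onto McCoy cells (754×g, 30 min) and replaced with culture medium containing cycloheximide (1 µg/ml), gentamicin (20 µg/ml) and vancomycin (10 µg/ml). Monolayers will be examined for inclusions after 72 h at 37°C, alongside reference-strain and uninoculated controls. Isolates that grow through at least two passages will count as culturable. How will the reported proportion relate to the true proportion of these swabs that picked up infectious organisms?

An inclusion tells me that an elementary body was still infectious when it reached the monolayer. PCR also detects dead organisms, so a swab that collected only remnants and one whose organisms died in storage will look identical: PCR-positive and culture-negative.

How much could storage matter? M4RT and refrigeration slow the loss of infectivity, but culture is normally started within about 24 to 48 hours. Over several days I expect appreciable loss. A swab carrying thousands of infectious units could lose 90% and still grow, but one carrying a handful would fail, and low loads are common in routine specimens. Imperfect infection of the monolayer and the two-passage requirement add further losses. A healthy reference stock would reveal none of this.

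I am not worried about the antimicrobials, since these are standard choices that spare chlamydiae.

I expect the reported proportion to underestimate the proportion that picked up infectious organisms, especially among weak PCR positives, by an amount these data cannot establish. I would report it as recovery after the stated storage time, and as a lower bound. For a closer estimate, I would freeze an aliquot at −80°C on receipt, preferably in sucrose-phosphate medium, and culture a subset fresh to measure the loss.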